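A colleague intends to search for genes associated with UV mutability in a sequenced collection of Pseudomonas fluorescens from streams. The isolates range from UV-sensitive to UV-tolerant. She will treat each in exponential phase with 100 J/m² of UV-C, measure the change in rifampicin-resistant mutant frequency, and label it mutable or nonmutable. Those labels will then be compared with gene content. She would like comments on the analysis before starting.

What catches my eye is that sensitive and tolerant isolates will all be classified at 100 J/m². That dose detects most tolerant pseudomonads, but it can miss sensitive P. fluorescens that respond plainly at 5 J/m², including carriers of several Pol V operons. Her gene search could therefore end up tracking UV tolerance under the name of mutability.

She can keep the clear positives. Every weak or negative isolate needs at least three independent cultures, each divided among 0, 5 and 100 J/m², beside controls with and without Pol V. She should record immediate survival, regrow the cells, and calculate induction as the resistant-to-viable ratio after UV over the same ratio without UV. Isolates that remain flat despite working controls deserve further doses.

My money would be on Pol V or ImuC as the source of any low-dose mutations, but she would need deletion and complementation to claim that. I recommend postponing the association analysis until the retests have fixed the labels.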